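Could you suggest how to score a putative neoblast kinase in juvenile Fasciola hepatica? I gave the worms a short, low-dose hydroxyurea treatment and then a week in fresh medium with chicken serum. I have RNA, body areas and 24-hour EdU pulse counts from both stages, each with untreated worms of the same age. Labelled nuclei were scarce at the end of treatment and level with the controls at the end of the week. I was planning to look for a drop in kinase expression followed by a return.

Go ahead and require both the drop and the return. Divide kinase expression by its age-matched control at each stage, and run nanos and argonaute alongside it. A rebound requirement misleads when proliferation stays suppressed, as it can three days after a week of 25 mM hydroxyurea, even though the worms are growing again. Your pulse counts show that proliferation came back under your conditions, so a neoblast transcript should come back as well. If the kinase falls and recovers with the markers, advance it to in situ co-localisation.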